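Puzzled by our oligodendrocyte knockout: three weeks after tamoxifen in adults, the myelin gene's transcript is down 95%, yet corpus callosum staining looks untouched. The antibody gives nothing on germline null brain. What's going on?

Most likely the knockout worked and you're staining protein made before tamoxifen. Myelin proteins such as PLP and MBP are among the longest lived in the body, with half-lives of months in adult sheaths, so little change at three weeks is expected. The blank germline null makes cross-reactivity unlikely, and a 95% fall in transcript argues against poor recombination, provided you measured it in callosum.

Your staining may also be hiding a partial loss. Callosal myelin is so dense that signal saturates and antibody access becomes limiting, so a 30% drop can look like nothing. The quickest check is a western on dissected callosum, with control lysate loaded at 100, 50 and 25% and the null as a blank. Use three or four mice per group, with tamoxifen-treated Cre-negative littermates as controls. For sections, titrate the primary down and look in cortex, where individual sheaths can be resolved.

A smaller contribution could come from new oligodendrocytes. Drivers such as Plp-CreERT largely spare precursors, which keep supplying cells with an intact gene. That can't explain much with so little transcript left, but it matters more with time. In situ hybridization against the deleted region, combined with CC1 or ASPA staining, will show any escapers.

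For the next cohort, I'd collect at about two, four and six months after tamoxifen, keeping a few animals for nine to twelve. Take one hemisphere for RNA and protein and the other for histology. Falling protein with persistently low transcript confirms slow turnover, whereas recovering transcript points to replacement by unrecombined cells. Schedule electron microscopy and behavior for after the protein has dropped, since a normal result before then says little about its function.

If you can't wait that long, delete in juveniles while myelin is being laid down, or use Pdgfra-CreER to study newly formed sheaths. Both test myelin formation, though, so a question about adult maintenance still needs the long chase.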